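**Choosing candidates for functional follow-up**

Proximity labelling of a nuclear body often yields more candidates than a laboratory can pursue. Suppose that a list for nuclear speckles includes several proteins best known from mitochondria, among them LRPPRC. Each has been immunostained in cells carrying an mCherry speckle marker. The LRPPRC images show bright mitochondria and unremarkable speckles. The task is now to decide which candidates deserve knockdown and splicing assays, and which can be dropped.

A shortlist drawn straight from these images could discard a real speckle component. Antibodies can label a protein well elsewhere yet miss it within nuclear puncta. Successful staining of the marker's tag gives little protection, as it demonstrates penetration without showing that the candidate's epitopes are exposed.

Before dropping LRPPRC, express an epitope-preserving GFP fusion with the mitochondrial targeting sequence removed, both with and without the marker. Apply the original antibody and protocol, using far-red detection. In GFP-positive speckles, divide speckle intensity by adjacent nucleoplasmic intensity for both channels after background subtraction. Sample weak expressers, confirm staining of diffuse fusion, and image endogenous protein at its own exposure.

Demote the candidate on staining grounds only if the antibody reproduces the fusion's enrichment. If it fails to, or the fusion never reaches speckles, keep the candidate as unresolved and consider endogenous tagging. Fusion localisation alone establishes neither native residence nor binding.

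This precaution rests on qualitative evidence from one antibody and cell line, so each reagent needs its own check.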